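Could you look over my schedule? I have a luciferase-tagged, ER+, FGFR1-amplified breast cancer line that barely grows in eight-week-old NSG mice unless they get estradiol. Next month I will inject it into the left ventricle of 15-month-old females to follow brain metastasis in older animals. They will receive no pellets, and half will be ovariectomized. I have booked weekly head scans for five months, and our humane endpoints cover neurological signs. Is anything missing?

Add body scans and humane endpoints for systemic burden, because most or all of these mice may develop metastases outside the brain. Aged hosts can support ER+ disease in both head and body without estradiol, even after ovariectomy. The hormone requirement you saw at eight weeks is not a fixed trait of your cells. Quantify the two regions separately in both arms, and allow for body disease removing animals before the brain readout. The evidence comes mainly from one line, so pilot yours in aged mice and check their organs at necropsy.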